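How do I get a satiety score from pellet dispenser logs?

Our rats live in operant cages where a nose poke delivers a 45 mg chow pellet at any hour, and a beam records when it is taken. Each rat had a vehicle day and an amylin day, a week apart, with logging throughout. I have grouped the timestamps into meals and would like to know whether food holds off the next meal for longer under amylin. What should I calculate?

Best answer: Relate each pause to how much food the gut holds when that pause begins. The familiar score, interval divided by meal size, ignores leftovers from earlier meals. Twenty pellets eaten on top of forty leave a rat as full as sixty eaten from empty, yet score three times higher for the same pause. Division also mixes baseline waiting with the delay that food adds.

1. Multiply pellet counts by 0.045 to get grams, and group closely spaced pellets into bouts.

2. Reconstruct fullness, x, assuming it empties as dx/dt = −k√x. Start at zero after a long pause before dosing, then work through each rat's bouts:

   x_start = max(0, √(previous x_end) − k × gap/2)²

   x_end = x_start + grams

   The gap is the time since eating last stopped.

3. Use one k for both treatments. If x₀ grams clear in time T, k = 2√x₀/T. Lacking emptying data, choose the value that best predicts held-out vehicle intervals.

4. Pair every complete intermeal interval with the preceding meal's final x_end. Analyse light and dark separately, and likewise any fasted sessions, but carry fullness across lighting changes.

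5. Fit `interval ~ fullness * treatment + (1 | rat)`, adding random slopes if estimable. The intercept estimates baseline waiting, and the slope estimates extra delay per gram. Compare slopes and predicted intervals at matched fullness.

6. Check the line against a moving average, compare its prediction errors with the ratio's, and repeat at 0.5 and 1.5 times k. Expect wide scatter and weaker dependence in darkness.

7. Test meal termination separately, by logistic regression of whether each bout ends its meal on fullness.

Support comes mainly from rats on one chow, so those checks matter for your pellets. Amylin can also slow emptying, which could resemble greater sensitivity to fullness. Separating the two requires an independent emptying measurement.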